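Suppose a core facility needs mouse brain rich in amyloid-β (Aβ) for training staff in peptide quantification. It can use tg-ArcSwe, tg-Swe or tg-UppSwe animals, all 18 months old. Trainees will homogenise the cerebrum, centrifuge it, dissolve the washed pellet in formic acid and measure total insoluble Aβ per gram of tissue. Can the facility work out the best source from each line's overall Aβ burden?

Centrifugation divides the peptide, so total Aβ = supernatant Aβ + pellet Aβ. In aged, plaque-bearing brain, the pellet term dominates. The small supernatant term need not follow the total, and an aggregate assay sees only part of it. Thus low-burden tg-UppSwe can lead these lines in 3D6-3D6 signal at 16,000 g, yet come last at 100,000 g.

The trainees, however, will measure the pellet. With pellet Aβ ≈ total Aβ, ranking by burden also ranks their yield. The facility should choose tg-ArcSwe or tg-Swe and extract with formic acid as usual.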